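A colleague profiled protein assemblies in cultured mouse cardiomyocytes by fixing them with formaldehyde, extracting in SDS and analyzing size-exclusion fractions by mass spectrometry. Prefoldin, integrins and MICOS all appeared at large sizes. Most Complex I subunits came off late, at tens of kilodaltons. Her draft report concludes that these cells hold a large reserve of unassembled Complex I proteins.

That conclusion needs a native control. SDS separates subunits that lack covalent links, and even heavy fixation can fail to preserve complexes in or facing the mitochondrial matrix. Intact MICOS does not establish success there. Divide each subunit's apparent mass by its monomer mass, taking values near one as a sign of free subunits. Then separate an unfixed, mild-detergent extract. If Complex I is intact in it, suspect insufficient crosslinking and use the native profiles. Evidence for this matrix weakness is limited, so the comparison must decide it for cardiomyocytes.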